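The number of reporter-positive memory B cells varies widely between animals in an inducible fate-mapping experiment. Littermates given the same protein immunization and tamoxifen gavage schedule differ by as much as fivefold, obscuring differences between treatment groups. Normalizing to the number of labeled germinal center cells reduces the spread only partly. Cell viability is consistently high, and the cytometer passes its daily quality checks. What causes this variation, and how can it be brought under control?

The likeliest cause is uneven tamoxifen exposure combined with differences in response size and timing. Normalizing to germinal center cells only partly helps because memory accumulates throughout the response.

Check the percentage of germinal center cells labeled. If it varies, dose fully dissolved tamoxifen by weight on three consecutive days, or try intraperitoneal injection. If labeling is steady but germinal center size varies, standardize immunization with one operator and one adjuvant preparation, remixed between mice.

If both are steady, suspect rare-event noise. Collect several hundred labeled memory cells, using counting beads and a dump channel, with unimmunized and no-tamoxifen controls to establish background. If your driver is S1pr2-CreERT2, it can also label memory formed outside germinal centers, which antigen gating may enrich, so report probe binding separately. This may not hold in every system, so check with a division-history reporter if the spread persists.

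Some spread is biological, so balance groups by sex and cage, and size them using the variance of log counts.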